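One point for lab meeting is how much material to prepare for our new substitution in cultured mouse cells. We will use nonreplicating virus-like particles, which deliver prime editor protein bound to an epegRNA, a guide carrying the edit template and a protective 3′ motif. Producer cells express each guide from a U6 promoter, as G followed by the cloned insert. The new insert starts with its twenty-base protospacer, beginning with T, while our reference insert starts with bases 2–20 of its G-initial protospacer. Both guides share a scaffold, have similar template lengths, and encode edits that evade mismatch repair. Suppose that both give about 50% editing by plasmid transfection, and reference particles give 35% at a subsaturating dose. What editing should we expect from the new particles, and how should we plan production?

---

The tempting estimate is 35%, since the guides match by transfection and share most of their design. Mismatch repair, template length and scaffold give little reason to expect a difference, and both guides have 3′ protection. The plasmid result also argues against an inaccessible target.

The promoter, however, contributes a nucleotide as well as driving expression. In the reference, that G restores base 1 and gives a matched twenty-base spacer. In your new guide it sits ahead of a complete protospacer, giving twenty-one bases, with the first unpaired unless the genome happens to match it.

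Could one base matter? An extra G is usually tolerated in plasmid experiments. But I know from Cas9's structure that the guide's 5′ end lies against the RuvC domain, which makes the prime editor's nick, so an overhang could plausibly slow that step. Extended spacers can also be trimmed in cells, although I would not assume that this happens before packaging.

The equal 50% results seem to dismiss this concern, but transfection supplies abundant editor and fresh guide for days, allowing a slower complex to reach the same plateau. Particles deliver one limited supply that decays. At your subsaturating dose, a loss of activity per complex should show up fairly directly as less editing.

I would therefore expect less than 35% at the same dose. I am only moderately confident of the direction, and these facts cannot fix the size of the shortfall. Simply preparing more might compensate, but removing the extra base is probably cheaper.

Reclone the new insert with bases 2–20, so that the promoter's G replaces the initial T. This leaves a mismatch at the position farthest from the PAM, which Cas9 generally tolerates, while restoring the reference length. Make small parallel batches of that version, the current version and the reference, and titrate them at matched particle amounts in your mouse cells. Tell lab meeting that the large preparation will use whichever new guide performs better, with its size set by that dose curve.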